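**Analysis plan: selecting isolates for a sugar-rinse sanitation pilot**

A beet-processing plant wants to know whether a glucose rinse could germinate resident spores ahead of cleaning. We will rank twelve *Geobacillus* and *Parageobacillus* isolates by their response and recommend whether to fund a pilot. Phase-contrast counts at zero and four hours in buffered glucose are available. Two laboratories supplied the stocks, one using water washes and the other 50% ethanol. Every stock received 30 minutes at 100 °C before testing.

Germination counts in these genera depend on treatment history: ethanol or heat alone activates spores, whereas ethanol followed by this heating can suppress the response to 5% or below. Ranking the existing counts could therefore rank cleanup procedures and wrongly rule out the pilot.

We will first trace each stock's purification and exclude all ethanol-then-heat results from the ranking. They cannot be rescaled, because strong and weak responders may both fall below quantification.

For comparable values, we will make three independent four-day preparations per isolate at 55 °C. The ranking will use one activation only: water-washed spores held at 100 °C for 30 minutes, then iced. Because the supporting evidence is narrow, untreated, ethanol-only and doubly treated portions will run in parallel.

Each portion will be incubated at 55 °C with and without 100 mM glucose. We will report the dark-or-grey fraction p among n = 100–150 spores at both times, with standard error √[p(1−p)/n]. An isolate will be called unresponsive only if both single treatments fail. Any recommendation will require confirmation in process liquid, where behavior may differ.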